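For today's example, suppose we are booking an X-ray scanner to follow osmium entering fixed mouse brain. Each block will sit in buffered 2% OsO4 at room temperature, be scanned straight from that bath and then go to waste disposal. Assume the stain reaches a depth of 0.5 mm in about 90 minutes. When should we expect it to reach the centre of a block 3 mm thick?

You may remember that scaling up a brain stain takes care when osmium is followed by a separate ferrocyanide bath. That bath removes osmium from the surface inward, while cutting it short can leave the finished block unevenly stained. We therefore time it separately.

Now look at what these blocks will encounter. They go into osmium, they are scanned, and the experiment is over. Our measurement concerns only the first osmium bath, and that is exactly where the familiar square law is a good rule of thumb.

So write t₂ ≈ t₁(x₂/x₁)², with t for time and x for penetration depth. With the block exposed on all sides, the centre lies 1.5 mm from the nearest face. That is three times our reference depth, and three squared is nine. Nine times an hour and a half is thirteen and a half hours.

We can go ahead on that estimate. Book the scanner for about fourteen hours after the blocks enter the osmium.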